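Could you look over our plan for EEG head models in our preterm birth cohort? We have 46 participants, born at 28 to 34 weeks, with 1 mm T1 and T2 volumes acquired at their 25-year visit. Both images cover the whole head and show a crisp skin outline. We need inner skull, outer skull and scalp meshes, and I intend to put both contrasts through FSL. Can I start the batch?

Yes, run Betsurf with both images. The time to hesitate over T2 is when extracting the outer scalp from scans taken in the newborn period. There it can make the surface considerably worse, possibly because a faint skin edge on T2 draws the fit away from a clear one on T1. Your participants were born early but scanned as adults, and their skin is well defined in both contrasts. You also need skull boundaries, for which T2 is useful because bone and cerebrospinal fluid both look dark on T1.

For each person, run bet on the T1 with the -A2 option followed by the T2 filename. This registers the images and calls Betsurf to produce the three surfaces. Process a few people first, confirm that the volumes line up, and view the outlines over axial, coronal and sagittal slices. Make sure that the meshes are closed and nested without crossing, since the EEG model depends on that. Then process the remainder with the same routine visual checks.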